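One symmetrical peak from a sizing column looks like proof of a pure protein. For an antibody fragment purified from cattle plasma, that reading can be wrong. The animal's own antibody light chains, nearly the same size, emerge inside the product's peak, and it takes a high-resolution gel to tell them apart.

Any method that sorts by size alone lumps such neighbours together, and the expected one gets the credit.

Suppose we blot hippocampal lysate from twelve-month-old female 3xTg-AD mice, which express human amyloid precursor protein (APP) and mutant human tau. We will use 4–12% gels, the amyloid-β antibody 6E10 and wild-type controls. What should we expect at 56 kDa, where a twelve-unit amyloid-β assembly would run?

The gel here does the column's job, and the assembly is the expected product. An antibody ought to add a second test of identity, but 6E10 can give a band at about 55 kDa in mice that have mutant human tau and no human APP. Cross-reaction with tau is the proposed explanation, although the evidence is slim. So a band may well appear in the transgenic lanes alone, and overstate the assembly or imitate it entirely. Wild-type mice cannot expose this, because they lack both transgenes.

A sharper gel is unlikely to help with so close a match. Instead, load age-matched hippocampus from a tau-only line such as rTg4510, extracted identically. Probe a duplicate for human tau, since a blank control reassures only if it holds at least as much tau as the samples. If the control shows the band, leave the matching 3xTg-AD band out of amyloid-β totals until it is identified.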